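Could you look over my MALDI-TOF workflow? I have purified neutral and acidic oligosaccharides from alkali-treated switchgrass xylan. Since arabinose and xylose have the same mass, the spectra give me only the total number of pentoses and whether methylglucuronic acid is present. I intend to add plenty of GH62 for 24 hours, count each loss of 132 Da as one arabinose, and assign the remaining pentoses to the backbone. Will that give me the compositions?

Add a parallel GH51 digest before you assign any backbones. An arabinose can survive even your generous GH62 treatment if the xylose next door carries arabinose or methylglucuronic acid. Your calculation would count each survivor as xylose, making the backbone too long and the branches too few. GH51 can remove these crowded residues.

Split each fraction into untreated, GH62 and GH51 aliquots. For each digest, divide the mass lost by 132, comparing ions with the same adduct. Equal, nonzero losses suggest isolated arabinoses. A larger loss with GH51 suggests arabinose beside another decoration, which in your acidic fractions could be the uronic acid itself. Use the GH51 figure as your working count. If neither enzyme changes the mass, arabinose could be absent or capped by another sugar.

The evidence covers few enzymes, and other groups' results vary, so run known isolated and adjacent substitutions through both digests. The isolated control will also show that your GH62 is active. Finally, establish positions by NMR or tandem mass spectrometry of derivatised material, since mass losses cannot locate branches.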